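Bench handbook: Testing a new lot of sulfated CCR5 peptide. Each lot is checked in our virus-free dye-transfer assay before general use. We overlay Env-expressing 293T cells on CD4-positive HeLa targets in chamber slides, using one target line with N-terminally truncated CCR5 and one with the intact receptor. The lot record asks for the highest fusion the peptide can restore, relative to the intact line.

Truncated CCR5 appears to engage Env over hours, and only after peptide binds.

1. Add 200 μM peptide during the overlay, because preincubation without it leaves this step unstarted.
2. Hold for two hours at the warmest temperature you confirm prevents fusion, about 27°C. Immediate warming probably inactivates Env too soon.
3. Hold only intact controls near 18°C, since truncated receptors engage poorly there.
4. Allow fusion for two hours at 37°C, keeping the peptide in, then image.
5. Try longer holds until rescue plateaus, because evidence for this timing is limited.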